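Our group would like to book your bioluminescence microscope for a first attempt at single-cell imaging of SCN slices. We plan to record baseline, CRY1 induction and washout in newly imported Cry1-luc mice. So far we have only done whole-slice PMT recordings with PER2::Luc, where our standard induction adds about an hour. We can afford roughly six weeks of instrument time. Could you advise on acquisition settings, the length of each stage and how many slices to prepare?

I'd run your full protocol on Cry1-luc slices in your PMTs before booking. CRY1 represses the Cry1 promoter, so induction could dim this reporter until single cells are untrackable. Also plan for stronger damping and up to roughly twice your usual lengthening. PER2::Luc slices seem less sensitive to added CRY1, possibly because the fusion modifies a CRY1 partner that Cry1-luc leaves native.

The size of that difference is uncertain, so run PER2::Luc alongside, with one batch of any virus. Use about four slices each for vehicle, your standard induction and a lower dose, since even one that looks inactive in PER2::Luc may work. Then spend two or three microscope days checking that induced cells remain visible at their trough.

For acquisition, start with a high-NA 10x or 20x objective, 30-minute exposures and the camera fully cooled. Use 2 by 2 binning, provided each cell still spans several pixels, and go to 60 minutes if needed. Keep slices sealed at 36 to 37°C with 0.1 to 0.3 mM luciferin, collect dark frames and hold settings constant across stages. If cells disappear, reduce the induction or return to PER2::Luc, checking that it stays bright enough too.

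Allow five days for baseline, seven for induction and six for washout, excluding the first day after each change from period fits. A lengthening of 1.5 to 2 hours accumulates to 9 to 12 hours over six cycles, which should be measurable, whereas shorter stages leave single-cell estimates noisy. Extend washout if the pilot shows slow recovery. Use several warm rinses, treat controls identically and take a brightfield image at each change to help match cells.

Six weeks therefore buys two 18-day runs, the brightness test and a few spare days. If multiposition imaging is workable, two slices at just under 30 minutes each gives hourly frames and four slices overall. Four per run would need usable signal in under 15 minutes. With a single field you will get only two slices, so treat that as a pilot. In either case, keep most replication and vehicle controls on the PMTs, because the animal is your replicate, however many cells you track.

Prepare six to eight slices per run, about a week ahead, or two to three weeks if they need AAV, and choose bright, stable ones by PMT. Add about a quarter more if you keep your standard induction, as some may damp too far to give a period, and report those exclusions.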